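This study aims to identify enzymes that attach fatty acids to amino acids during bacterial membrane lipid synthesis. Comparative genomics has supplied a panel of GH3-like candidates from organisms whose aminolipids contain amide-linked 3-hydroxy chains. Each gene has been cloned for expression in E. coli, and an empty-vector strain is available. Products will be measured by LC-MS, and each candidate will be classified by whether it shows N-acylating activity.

Classification will rest on supplemented crude lysates, because intact E. coli may accumulate no detectable product even when the enzyme works. Every candidate will receive palmitate and the expected hydroxy acid in separate tubes, since the acid suggested by the native lipid can give far less signal.

Each 200 µL reaction will contain 100 µL extract (about 1.5 mg/mL protein), 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂, 10 mM fatty acid dispersed by sonication with Triton X-100 (0.05% final), and amino acid at a provisional 1 mM. Reactions will run for 30–60 minutes at 30°C before Bligh–Dyer extraction and pooling of replicates.

Target neutral masses will equal fatty acid plus amino acid minus 18.011. Hydroxy acid samples will also be searched for diacylated species. A product from either acid will count if it is absent from vector controls and drops sharply without ATP, magnesium or fatty acid.

Because the conditions derive from one enzyme, negatives will be retested with other chain lengths and reported as "not detected".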